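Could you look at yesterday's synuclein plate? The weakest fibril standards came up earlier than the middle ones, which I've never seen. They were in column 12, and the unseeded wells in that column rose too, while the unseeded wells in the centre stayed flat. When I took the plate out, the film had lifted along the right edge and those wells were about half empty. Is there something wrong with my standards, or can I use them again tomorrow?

Your standards are very probably fine, and the lifted film explains the result. Losing half the volume roughly doubles the monomer and salt concentrations, which speeds aggregation and can trigger it without seed. That fits the unseeded wells rising in column 12 while the central ones stayed flat. Splashing under the loose film may have contributed, but neither problem affects your stock tubes.

Exclude column 12 and any neighbouring wells that lost volume. The interior may be usable if its controls behaved normally, but repeat anything that depends on the low end of the curve.

For tomorrow, I'd do the following:

- Make fresh dilutions from the same stock, since dilute fibrils are easily lost to tube walls.
- Dry the plate rim, press the film down firmly with an applicator, especially at the edges, and check that nothing in the reader catches it.
- Move the standards inward with unseeded wells beside them, and fill the perimeter with water if you have room.
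- Wipe the plate carrier with 1% SDS followed by water, in case seed escaped.

If the order returns to normal, carry on. If the weak standards still rise early in full wells with flat blanks, remake the series from a new aliquot. If the blanks rise too, replace the diluent and try fresh monomer.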